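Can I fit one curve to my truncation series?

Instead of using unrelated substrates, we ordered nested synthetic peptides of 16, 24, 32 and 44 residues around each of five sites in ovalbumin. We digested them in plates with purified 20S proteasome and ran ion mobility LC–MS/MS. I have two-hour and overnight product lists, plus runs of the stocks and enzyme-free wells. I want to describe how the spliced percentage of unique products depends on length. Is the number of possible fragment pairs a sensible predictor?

Best answer: That predictor will probably point the wrong way. Pairings multiply with length, but the spliced percentage tends to fall. Products that keep an original substrate end are about half spliced, against roughly 13% of internal products. The likely reason is that end fragments need only one cut, so they are plentiful splice partners. Extending a peptide adds interior and no ends, and ion mobility does nothing to change that.

1. Work from the two-hour lists, where fewer products have re-entered the proteasome, and remove anything seen in the enzyme-free wells.

2. Search the stock runs for faulty precursors, especially deletions, and discard products sharing their junctions. A digested impurity can look spliced and appears only when enzyme is present, so your blanks miss it. Confirm key products using independently synthesized substrate.

3. Call a product terminal if it contains the first or last residue of its own substrate, in either partner if spliced. Call the rest internal and flag ambiguous mappings. In your design, the same product can be terminal in a 16-mer and internal in a 44-mer.

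4. For each substrate, calculate the spliced fraction of terminal products, T, and of internal products, I. With w as the terminal fraction of all unique products, the overall share is wT + (1 − w)I.

5. Plot all three against length. Expect w to fall while T and I stay fairly level. Predict other lengths from a pilot estimate of w, using length-specific T and I if they drift. For uncertainty, resample whole substrates, keeping each nested family together.

6. Use only internal products for splice-site preferences, accepting that around two thirds of spliced identifications may go.

The mechanism is inferred, and the percentages depend on the pipeline, so treat your plots as a real check. These counts describe sequence diversity and do not measure molar yield.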